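A broth growth test is supposed to reveal what a mutant can do. But a Bordetella bronchiseptica strain with just one respiratory oxidase fails when inoculated from blood agar, and thrives if it first passes over an agar version of the broth. The cause is unknown.

My note from this is that the route into an assay can decide its result.

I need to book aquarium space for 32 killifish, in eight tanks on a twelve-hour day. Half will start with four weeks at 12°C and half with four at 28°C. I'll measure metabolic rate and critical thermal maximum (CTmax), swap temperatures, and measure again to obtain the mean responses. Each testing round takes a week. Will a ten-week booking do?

I too have two routes into each assay, and organisms don't necessarily forget a route on arrival. My warm tank stands where the blood agar does, just before the vulnerable test. Ten weeks leaves only four for readjustment, so I would underestimate the CTmax response and exaggerate the metabolic one.

At that point, killifish previously kept and tested warm still have about 1°C higher cold CTmax and lower metabolism. The opposite sequence has no detectable effect, so my balanced design merely halves the bias.

I'll book fourteen weeks, allowing eight after cooling. Since even that isn't guaranteed, I'll house matching spare fish to check for a plateau, and estimate the order effect separately at 12°C and 28°C.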